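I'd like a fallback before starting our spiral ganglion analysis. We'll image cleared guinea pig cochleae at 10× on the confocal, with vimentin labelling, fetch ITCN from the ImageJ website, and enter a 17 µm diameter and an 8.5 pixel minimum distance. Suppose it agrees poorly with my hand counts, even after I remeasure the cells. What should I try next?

When the available controls are right and a program still disagrees with you, consider a control you haven't been given. A value fixed inside the code biases every run, and distorting other parameters to compensate merely adds a second error.

In your case that value is the detection threshold. ITCN has two versions, and yours reportedly omits the setting and uses 0.0. Expect about 1.6 detections per hand-counted neuron, probably because feeble peaks are included. Increasing the minimum distance could lower the total, but at the cost of real, closely packed cells.

Keep your measured sizes, move to the UC Santa Barbara version, and rerun the same outlines at threshold 0.1. If you can't, multiply by about 0.63, so that 200 detections become roughly 125 neurons, or better, by your own ratio of blind manual to automated totals. Use this for whole-cochlea estimates, never single sections.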